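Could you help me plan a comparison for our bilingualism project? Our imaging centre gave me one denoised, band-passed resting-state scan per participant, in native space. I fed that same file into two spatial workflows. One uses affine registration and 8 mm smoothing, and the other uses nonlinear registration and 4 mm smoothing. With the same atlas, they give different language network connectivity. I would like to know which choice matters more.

You can test those two choices directly. When pipelines are prepared separately, a shared label can hide unequal filtering, as in ABIDE, where NIAK's "filtered" series match its unfiltered ones and the other three pipelines are band-passed. That calls for checking variants and spectra, then matching filters. Your workflows start from the same file and change only spatial processing, so whatever temporal filtering was done is common to both.

First, run the two missing combinations, which are affine registration with 4 mm smoothing and nonlinear registration with 8 mm smoothing.

Next, convert correlations to z = arctanh(r) and average the language network edges for each participant in all four versions.

Estimate the smoothing effect with registration fixed, and the registration effect with smoothing fixed, using paired differences and confidence intervals. Report an interaction if one effect depends on the other setting.

Finally, inspect the atlas overlays and compare within-network with between-network correlations. Broader smoothing mixes neighbouring signals, so higher connectivity need not mean a better separated network.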